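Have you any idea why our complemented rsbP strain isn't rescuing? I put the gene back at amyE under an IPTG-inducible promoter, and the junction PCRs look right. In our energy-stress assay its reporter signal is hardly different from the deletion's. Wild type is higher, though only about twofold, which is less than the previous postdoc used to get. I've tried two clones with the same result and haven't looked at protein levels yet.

I'd sort out the weak wild-type response first, because with only a twofold window a partial rescue could easily look like none. Two clones behaving alike argues against a chance mutation in one, though they share the same construct and parent. I'd consider these causes, in order:

1. The assay is barely triggering the pathway. Keep cultures exponential for several generations, stress them at OD600 0.2 to 0.3, and sample every 10 to 15 minutes for 90 minutes. If your stressor is mycophenolic acid, continue hourly to about eight hours, diluting to avoid stationary phase, since it acts indirectly and the response builds slowly. Try fresh CCCP across roughly 5 to 50 µM, since too much blocks reporter synthesis. Glucose exhaustion is a good independent trigger. Compare your wild type with the postdoc's frozen stock too.

2. RsbP is at the wrong level. Add IPTG at least three generations before the stress, trying 0, 0.01, 0.1 and 1 mM. Check that the insert has a good Bacillus ribosome binding site, as common vectors such as pDR111 don't supply one.

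3. The construct has an error. Junction PCRs won't reveal a point mutation or frameshift, so sequence the whole cassette from the chromosome. If the protein is tagged, try it untagged.

4. The deletion also damaged rsbQ. It sits immediately upstream in the same operon and is required for RsbP activity, so sequence across it and the deletion boundary.

Also check where your reporter is integrated. If it was at amyE, the complementation construct may have replaced it, and you'd be measuring background.

The quickest test is one time course with wild type, deletion and the IPTG series, plus 4% ethanol for each strain. Ethanol bypasses RsbP, so failure there points to the reporter or core σB pathway. If wild type responds strongly to energy stress and the complement responds only to ethanol, concentrate on causes 2 to 4. A Western is worthwhile then if you already have an antibody or tag.

My fallback would be the whole rsbQP operon under its native promoter at a free locus, which fixes both expression and any rsbQ defect.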